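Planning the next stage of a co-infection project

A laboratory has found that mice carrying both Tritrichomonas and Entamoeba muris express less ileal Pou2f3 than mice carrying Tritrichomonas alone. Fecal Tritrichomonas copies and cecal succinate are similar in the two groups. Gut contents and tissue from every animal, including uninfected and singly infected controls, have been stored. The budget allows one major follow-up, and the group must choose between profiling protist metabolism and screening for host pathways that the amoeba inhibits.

Measure Tritrichomonas in the cecal contents before funding either project. Both assume that an equal population is producing a smaller effect, and the data have not established this. Fecal copies can stay level while cecal burden falls, and cecal burden is what tracks tuft transcripts. Succinate can remain high despite a weaker response, and ileal qPCR is too erratic to substitute.

1. Match cecal contents, feces and distal ileum by mouse, including all controls.
2. Extract DNA from about 150 mg of contents or feces, bead-beating before and after five minutes at 95°C.
3. Quantify each protist by ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Standard copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, since genome content varies between life stages.
4. Plot Pou2f3 and Sucnr1 against cecal and fecal copies separately.
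5. Fit expression against cecal burden, group and sex.
6. Check tuft cell numbers by DCLK1 staining along a whole distal intestinal roll. Examine the sexes separately, because counts may rise mainly in females and gut length mainly in males.
7. Test host responsiveness in further mice with 100 mM succinate in drinking water for four weeks, with and without the amoeba. Preserved hyperplasia argues against a complete block, although this high dose could mask partial inhibition.

The fit should guide the spending. If co-infected mice have lower cecal burdens and lie on the same line as singly infected mice, the better investment is to ask why Tritrichomonas declines. A gap at comparable burdens justifies seeking an additional mechanism.

This approach rests on limited, correlational evidence from one mouse strain, so confirm the relationship in your own plots. Reduced ileal succinate, microbiota changes and active suppression remain possible, and genus-level qPCR cannot distinguish succinate-secreting protists from nonsecreting species or pseudocysts.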